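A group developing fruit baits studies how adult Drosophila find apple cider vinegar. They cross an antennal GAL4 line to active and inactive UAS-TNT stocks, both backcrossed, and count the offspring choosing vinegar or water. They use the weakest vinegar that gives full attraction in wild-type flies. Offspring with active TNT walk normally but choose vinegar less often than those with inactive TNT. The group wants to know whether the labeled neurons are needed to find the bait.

Question 1. What besides silencing could explain the difference?

Answer. The active TNT strain may be less attracted even without GAL4. Leaky expression and insertion effects are possible, unproven causes. Inactive TNT cannot mimic leaking active protein, backcrossing keeps the insertion, and flies that walk well may still smell poorly. The evidence comes from one larval assay with one odorant, so the group must check its own adults.

Question 2. How should they choose the vinegar strength?

Answer. They should cross each TNT stock to the background strain and test those offspring, along with the driver plus inactive TNT, at several dilutions. They should then fix the lowest concentration that attracts all three strongly and similarly. Full attraction in wild-type flies does not guarantee this.

Question 3. What result would show that the neurons are needed?

Answer. With all four genotypes rerun together, silenced flies must score significantly below both the driver with inactive TNT and active TNT alone. That supports a requirement at that dilution. If active TNT alone is equally impaired, no role has been shown.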